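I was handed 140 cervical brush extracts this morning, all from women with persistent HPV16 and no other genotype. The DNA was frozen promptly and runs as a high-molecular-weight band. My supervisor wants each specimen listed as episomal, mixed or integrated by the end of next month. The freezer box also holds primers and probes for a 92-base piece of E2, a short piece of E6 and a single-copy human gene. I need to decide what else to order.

What would that E2 assay actually see? It would notice damage to 92 bases. A circle opened in E1 or L2 would look normal, and I could miss about a quarter of integrations. Adding a few short sites would still leave most of the sequence unwatched.

So coverage is what I need to buy. I'll order five HPV16 probe assays of 1–2 kb spanning E1, E2, E4/E5, L2 and L1 with minimal gaps, plus an E6/E7 reference of matching length so that shearing doesn't resemble integration. My DNA is good enough for this. Each gets a separate reaction, longer extension and a standard curve to check efficiency.

I'll divide each tile's copies by E6/E7 and keep the smallest ratio, because one interrupted tile is enough. Provisionally, above 0.9 means presumed episomal, 0.1–0.9 mixed, and below 0.1 integrated. If intact controls dip under 0.9, I'll lower that boundary.

Plentiful episomes can hide an integrant, so I'll flag negatives above roughly 40 copies per cell, calculated as 2 × E6/E7 ÷ human gene. I'll also sequence junctions in a subset.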